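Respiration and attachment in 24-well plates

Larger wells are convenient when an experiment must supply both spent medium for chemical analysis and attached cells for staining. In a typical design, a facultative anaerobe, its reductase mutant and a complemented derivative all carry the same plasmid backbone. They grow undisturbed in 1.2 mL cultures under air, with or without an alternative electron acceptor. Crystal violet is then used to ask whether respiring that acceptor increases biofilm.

Record the floor and the wall ring separately before any solvent enters the well. Anaerobic respiration can favor attachment on the oxygen-poor floor, while even an empty plasmid can enlarge the ring at the air–liquid boundary. A single extract merges the two, and a heavy ring can make an otherwise twofold effect hard to detect.

1. Include plasmid-free parent and mutant, each with and without acceptor. This pair tests the gene and exposes shifts caused by the vector or selection, whose effects cannot be predicted for a new strain.
2. Choose the primary measure in advance, usually the floor for this question.
3. Stain, rinse and dry the plate. Photograph it from below and from the side, tilting it to see inner wells, and score both regions. Modest rings or a large effect permit whole-well readings. Dominant or unequal rings call for separate extracts.
4. Deliver 300 µL of 30% acetic acid onto the floor, keeping the tip off the walls. Cover it for 15 minutes without shaking. Transfer all of it into 300 µL of fresh solvent.
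5. Extract the remaining wall stain in 1.5 mL for 15 minutes, making sure the ring is submerged.
6. Read 100 µL of each fraction at 590 nm in a 96-well plate, alongside identically processed blanks.
7. Calculate (absorbance − blank) × dilution factor × extraction volume. Use 2 and 0.3 mL for the floor, and 1 and 1.5 mL for the ring.
8. Compare the strains' acceptor responses for floor, ring and total. Verify complementation by measuring the respiration product.

Sequential extraction is untested, and these volumes are scaled from smaller wells. Pilot it to confirm that the first extract clears the floor and spares the ring, and that both fractions add up to whole-well extracts of parallel cultures. If they do not, quantify the floor by imaging.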